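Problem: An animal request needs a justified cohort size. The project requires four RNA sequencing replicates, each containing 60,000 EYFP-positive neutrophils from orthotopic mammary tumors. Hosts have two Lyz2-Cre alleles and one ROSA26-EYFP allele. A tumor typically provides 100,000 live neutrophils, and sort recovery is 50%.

Budget for only 20% of tumor neutrophils being labeled, even with two Cre alleles. Healthy blood rates of 60–80% can inflate expected yield three- to fourfold.

Each mouse then provides 100,000 × 0.2 × 0.5 = 10,000 cells. Request six per replicate, or 24 altogether.

This starting fraction rests on one model, and experience elsewhere is mixed. Replace it with an endpoint pilot, scoring EYFP in surface-gated neutrophils against a Cre-negative tumor-bearing control. Include blood and lung, since nearly complete alveolar macrophage labeling confirms that the strain works.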